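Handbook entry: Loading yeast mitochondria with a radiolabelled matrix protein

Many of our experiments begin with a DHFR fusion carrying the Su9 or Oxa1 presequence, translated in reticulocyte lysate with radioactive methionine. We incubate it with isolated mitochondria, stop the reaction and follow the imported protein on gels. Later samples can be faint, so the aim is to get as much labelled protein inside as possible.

1. **Leave the precursor in undiluted lysate.** Ammonium sulfate precipitation followed by 8 M urea unfolds DHFR, but can lower import with these strong presequences, probably by removing bound targeting factors. Predilution invites aggregation.
2. **Prepare the mitochondria first.** Warm 50 µg for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Tom70 should be intact because it assists factor-dependent delivery.
3. **Add lysate last and mix immediately,** so the precursor meets receptors promptly. Start at 1% by volume, then titrate lysate and mitochondria until the signal plateaus.
4. **Dilute tenfold** into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, to end the pulse.
5. **Digest with proteinase K** at 100 µg/ml for 30 minutes on ice. Include a sample without membrane potential, because folded DHFR can survive outside.
6. **Adopt urea only where it helps.** The evidence covers few constructs, so compare untreated and denatured portions of one translation under your pulse conditions. Choose the larger protected mature signal, which also accounts for precipitation losses.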